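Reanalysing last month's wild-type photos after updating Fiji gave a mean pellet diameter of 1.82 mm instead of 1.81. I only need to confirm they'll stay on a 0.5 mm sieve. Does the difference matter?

No, it doesn't matter. The difference is 0.01 mm, or about 0.6%, and either mean is more than three and a half times the sieve opening. A slight change in thresholding or in how edge pixels are counted could easily produce a shift that small, so there's no need to repeat the analysis or go back to the old version.

Go ahead and use the 0.5 mm sieve. Wet it first, pour the culture gently and rinse with a slow stream, without pressing the pellets against the mesh. Any loose hyphae or tiny fragments will wash through, while pellets anywhere near your mean size will stay on top.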